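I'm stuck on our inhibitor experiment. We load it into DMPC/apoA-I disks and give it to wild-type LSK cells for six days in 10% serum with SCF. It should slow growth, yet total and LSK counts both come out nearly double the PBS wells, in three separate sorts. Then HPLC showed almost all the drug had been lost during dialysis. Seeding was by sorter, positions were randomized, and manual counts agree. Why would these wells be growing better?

Most likely the disks themselves are promoting growth. With the drug gone, you effectively compared empty DMPC/apoA-I disks with PBS, and these can raise both total and LSK counts when normal cells are grown in serum and SCF. Three sorts and your seeding and counting checks make the effect credible, and the inhibitor hasn't really been tested yet.

These are the causes I'd consider, in order:

- The carrier is active. HDL's reputation for restraining progenitors applies mainly where excess cholesterol drives proliferation, and doesn't predict what disks do to normal cells in culture. The mechanism is unknown, and could involve survival or division. Judge future drug tests against empty disks matched for lipid, apoA-I and feeds, since the carrier's boost could hide real inhibition if you compare only with PBS.
- Endotoxin may have come with the apoA-I, especially if it was made in E. coli. It can drive cycling and raise Sca-1. Test with a spike recovery control, since lipoproteins mask it, and switch to low-endotoxin protein if needed.
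- Something may have carried over in the buffer, or the trace of remaining drug may be stimulatory. Both are less likely, and final dialysate and never-loaded disks will test them.

On one sort, compare PBS, dialysate, never-loaded disks at three doses, your current preparation, apoA-I alone and DMPC vesicles alone. If never-loaded disks reproduce the doubling, the drug is irrelevant to it, and the component arms show whether lipid, protein or the assembled particle is responsible. Add disks with a TLR4 inhibitor such as TAK-242, plus inhibitor-only and LPS controls, to check endotoxin. CellTrace and annexin V on day three will help separate faster division from better survival. If the effect holds with clean disks, it's worth following up with colony assays, since more LSK cells needn't mean more functional progenitors. A claim of stem cell expansion would need transplantation.

For the inhibitor, replace dialysis with a quick desalting spin column and repeat the HPLC before dosing. A drug that escapes during dialysis will probably also leave the disks in 10% serum, so check retention there. If it's poor, give free drug in 0.1% DMSO or less, with a matched solvent control.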